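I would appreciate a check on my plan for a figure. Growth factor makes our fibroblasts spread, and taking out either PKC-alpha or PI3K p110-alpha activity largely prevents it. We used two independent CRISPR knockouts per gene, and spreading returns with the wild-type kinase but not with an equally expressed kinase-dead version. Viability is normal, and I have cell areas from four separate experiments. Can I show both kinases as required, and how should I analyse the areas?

Data like yours arise when removing an activity interrupts the route from receptor to cytoskeleton, so their meaning depends on what was actually removed. With drugs, two apparent requirements can come from one shared off-target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels. You used independent knockouts and restored spreading with each active kinase, so there is no shared drug target to investigate. Go ahead and show both as required.

For each experiment, calculate the mean cell area of every line with and without growth factor, and take the difference as its spreading response. Compare those responses across parental, knockout and rescued lines, treating experiment as a blocking factor and correcting for multiple comparisons. Your sample size is four, however many cells you outlined.

Plot the individual experiments with effect sizes and confidence intervals, and include the unstimulated areas. State that spreading in these fibroblasts requires the activity of both kinases. Leave their order open in the diagram, since these comparisons do not place one upstream of the other.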